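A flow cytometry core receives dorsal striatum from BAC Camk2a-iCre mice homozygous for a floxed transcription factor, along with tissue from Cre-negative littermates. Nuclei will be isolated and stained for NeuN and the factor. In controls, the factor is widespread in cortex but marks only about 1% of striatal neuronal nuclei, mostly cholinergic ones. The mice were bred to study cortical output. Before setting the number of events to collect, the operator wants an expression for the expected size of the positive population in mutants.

A nucleus lands in the positive gate when its cell expresses the gene, has survived and retains a working allele. Excision is permanent, so Cre activity at any age can remove it from that gate.

Treating the driver as restricted to projection neurons predicts an unchanged gate. However, this line also recombines in roughly 80% of striatal cholinergic interneurons, which are easily overlooked because they make up under 2% of striatal neurons. The prediction must include them.

1. Confirm the exact line, because Camk2a drivers can differ.
2. Let N be the control frequency of positive nuclei. Co-stain control sections for the factor and choline acetyltransferase (ChAT), since isolated nuclei lose most cytoplasmic markers. Measure f, the cholinergic fraction of factor-positive cells, and note what fraction of cholinergic cells express the factor.
3. In a Cre reporter cross, measure r, the fraction of ChAT-positive cells labeled.
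4. Cholinergic cells contribute N × f, of which N × f × r is lost. If other expressing cells are spared and old protein has cleared, the mutant-to-control ratio is 1 − f × r. With f near 1 and r near 0.8, one fifth remains, so collect about five times as many mutant nuclei to obtain equal positive counts.
5. Measure the actual ratio, and confirm it as cells per square millimeter in matched sections. The locus may recombine more or less readily than the reporter.
6. Count ChAT-positive cells in those sections. Preserved density indicates deletion in surviving neurons, while reduced density suggests cell loss or marker downregulation.

The starting value for r rests on limited evidence from young mice and rostral dorsal striatum, so replace it with your own. If both cortex and interneurons lose the factor, assigning a phenotype to cortex will require selective deletion, such as cortical viral Cre.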